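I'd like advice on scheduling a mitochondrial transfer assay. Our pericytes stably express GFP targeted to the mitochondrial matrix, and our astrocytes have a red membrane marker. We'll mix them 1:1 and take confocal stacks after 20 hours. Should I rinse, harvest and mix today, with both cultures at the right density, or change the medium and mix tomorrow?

Many would worry about mistaking an overlying pericyte for uptake, but your membrane marker and stacks let you tell inside from outside.

You are locating an organelle by its label, and labels that wander exaggerate spread. Marmoset sperm, for instance, can glow without a detectable transgene, possibly with protein from a littermate's immune cells. In assays like yours, freshly applied MitoTracker seeps from donors and stains the recipients' mitochondria, which is why dyed donors need a day in clean medium.

That requires a label able to diffuse across membranes. Yours is a protein held in the matrix, and the cells make it continuously, so waiting would clear nothing. Rinse, harvest and mix today, while the density is right.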